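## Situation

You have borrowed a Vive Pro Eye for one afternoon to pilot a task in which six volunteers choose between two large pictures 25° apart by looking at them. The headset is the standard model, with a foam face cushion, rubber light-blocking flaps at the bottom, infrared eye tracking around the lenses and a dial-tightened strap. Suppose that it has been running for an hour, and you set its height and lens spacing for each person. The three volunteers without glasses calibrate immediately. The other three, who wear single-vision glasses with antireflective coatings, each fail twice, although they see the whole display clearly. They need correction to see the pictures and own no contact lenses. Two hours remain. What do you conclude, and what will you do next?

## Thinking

A clean split by eyewear points to the glasses, but it does not tell us how they interfere. Fogging is unlikely because the headset is warm and everyone sees clearly. Height and lens spacing were set individually, and single-vision lenses have no progressive zones to distort the pupil image.

Infrared reflections remain possible, since coatings designed for visible light need not suppress them. However, as a matter of general knowledge, this tracker works through many ordinary spectacles, so three failures out of three make me suspect something shared in how the headset goes on.

What could glasses change while leaving the picture intact? The cameras view the eyes obliquely, so their path can be blocked while the wearer's stays clear. The foam could push the frames up or tilt them as the strap tightens, putting a rim in that path. The frames could also catch the rubber flaps and fold them inward over the lower illuminators or camera view. Neither fault would be cured by your adjustments or by repeating calibration, and both take only minutes to examine.

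If reflections are responsible after all, the pilot may still be usable. With pictures 25° apart, you need only tell left from right, which a stored calibration from another volunteer may allow, provided the eyes are detected. Removing the glasses would make the pictures unusable, and head pointing would change the behaviour you came to pilot.

My conclusion is that these volunteers have not yet been shown to be untrackable. Obstruction is my leading guess, though I am only moderately confident. I would spend fifteen minutes refitting one of them, with the strap loosened, the glasses level on the nose and the flaps folded outward and taped clear, then tighten gently and recalibrate. Whether that passes or I must use the stored calibration, I would check ten instructed looks at each picture before accepting any choices. I would then do the same for the other two and run everyone whose left and right looks separate cleanly, along with the three who already calibrated.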